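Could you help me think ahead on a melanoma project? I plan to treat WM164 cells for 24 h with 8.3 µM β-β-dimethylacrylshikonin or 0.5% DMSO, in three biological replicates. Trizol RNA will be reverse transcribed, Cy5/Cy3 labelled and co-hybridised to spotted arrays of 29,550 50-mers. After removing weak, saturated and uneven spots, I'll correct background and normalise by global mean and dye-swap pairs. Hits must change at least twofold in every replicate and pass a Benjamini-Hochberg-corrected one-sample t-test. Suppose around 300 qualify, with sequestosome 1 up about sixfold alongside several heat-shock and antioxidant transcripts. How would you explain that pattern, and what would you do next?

Let's start with amounts. Assuming 2 mL over half a million cells, we supply roughly 30 fmol of quinone per cell against perhaps 5–10 fmol of glutathione. Thiol adduction and redox cycling can therefore strain the cell's defences within hours, leaving ample time for transcription to respond.

Could we just be profiling dying cells? By 24 hours, secondary responses will contribute, but RNA decay alone would hardly raise antioxidant and chaperone transcripts together. Could filtering create the pattern? Saturated spots may remove abundant heat-shock messages, and a test with two degrees of freedom favours exceptionally consistent genes. Both shorten our list without inventing a sixfold rise.

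We can best explain this as electrophilic, oxidative and protein-folding stress. KEAP1 modification stabilises NRF2, inducing antioxidant genes and sequestosome 1 (p62), while damaged proteins activate HSF1. Because p62 carries ubiquitinated cargo to autophagosomes, autophagy is worth testing, although its mRNA says nothing about flux. Next we would confirm SQSTM1, HMOX1 and HSPA1A by qPCR at about 3, 8 and 24 hours, measure glutathione and cell death alongside, and blot p62 and LC3-II with and without a short bafilomycin treatment. NRF2 and p62 knockdowns would then test what drives the response and whether it protects the cells.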